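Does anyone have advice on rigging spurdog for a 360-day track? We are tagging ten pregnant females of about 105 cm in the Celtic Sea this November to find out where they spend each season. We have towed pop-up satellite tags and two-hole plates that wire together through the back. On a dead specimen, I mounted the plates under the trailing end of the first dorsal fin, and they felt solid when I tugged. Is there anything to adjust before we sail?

Yes, move the plates forward until their leading holes lie over the base of the first dorsal spine. A tug cannot reveal what months of towing will do. Where you have them, both wires lie in thin muscle and can slowly cut their way out. With a November start, you could see tags drifting loose around May or June and miss the summer entirely.

Open up your dead specimen, provided it is of similar size, and find the cartilage just where the spine begins. You need a path through it that clears the hard spine and the vertebrae beneath, and there is no set depth I can give you.

At sea, send the leading hollow needle along that path from one flank to the other. It will meet more resistance than it does in flesh. Keep the second needle parallel, through muscle at the rear holes, then wire the plates together over silicone pads.

This anchor can hold for a year, although experience with it is still modest. Retrieve early pop-ups if you can, because one with plates and harness attached has probably torn free.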